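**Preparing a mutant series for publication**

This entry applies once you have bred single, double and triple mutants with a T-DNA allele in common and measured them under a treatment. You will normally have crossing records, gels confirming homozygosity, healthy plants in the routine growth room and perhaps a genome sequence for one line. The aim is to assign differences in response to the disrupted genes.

Each line received the shared allele through its own founder, and founders from one homozygous stock can differ by a large flanking rearrangement. Neither matching gels nor a sequenced relative excludes this.

1. Record each founder and sample the experimental seed generation, because every selection can fix a different structure.
2. Assemble the locus from long reads for every line. This step matters most, since a sequence describes only its own line.
3. Divide windowed depth by the genome-wide median over several hundred kilobases each side, because long duplications can leave normal junctions. Ratios near 1, 1.5 and 2 indicate absent, heterozygous and homozygous duplications.
4. Define any breakpoints with split reads and screen individuals, including the parental stock, so that you can trace the variant and test cosegregation.
5. Score parental plants individually under the treatment, because routine conditions can conceal distinct classes.
6. Rebuild the key genotype with an independent allele of the shared gene, because a true knockout effect should recur.

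How often relatives differ is unknown, so report structure only where you examined it.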